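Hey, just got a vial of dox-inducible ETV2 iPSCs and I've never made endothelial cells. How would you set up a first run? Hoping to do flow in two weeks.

I'd spend the first week expanding and banking, then run a differentiation of up to five days, which just fits your two weeks. Ask whoever supplied the line for their dox dose, induction medium and any selection or fluorescent markers, since a reporter will affect your flow panel.

Thaw onto Matrigel in mTeSR Plus or the line's usual medium, with 10 µM Y-27632 for the first day. Passage at 70 to 80% confluence, usually around day 4 or 5, and freeze a few vials as early as you can, because inducible transgenes can silence with passage.

Around day 7 or 8, seed single cells on Matrigel with Y-27632, trying both 15,000 and 30,000 per cm². The next day, start two days of 6 µM CHIR99021 in Advanced DMEM/F12 with GlutaMAX and 60 µg/mL ascorbic acid to make mesoderm. Then replace the CHIR with 1 µg/mL dox, 50 ng/mL VEGF-A, 50 ng/mL FGF2 and 10 µM SB431542 for two to three days, feeding daily. Use freshly thawed dox and keep one well without it. Look for cells flattening into cobblestones.

You can also skip CHIR, which is simpler and worth running alongside. Seed about 200,000 per cm² so the wells are nearly confluent the next day, then give three days of dox in plain DMEM/F12. Direct ETV2 conversion can be much lower in Advanced DMEM/F12, possibly because it contains insulin, which hinders conversion. The same may not hold after CHIR, so try plain DMEM/F12 for the dox step in a duplicate CHIR well, with the same additives.

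For flow, lift with about 5 minutes of Accutase, since trypsin can strip CD144. Stain for CD31 and CD144 with a viability dye, using undifferentiated iPSCs as the negative and HUVECs, if available, as the positive. I'd be pleased with 70% double positive on a first attempt. Replate the spare cells in EGM-2 with VEGF.

If conversion is low, enrich with CD31 beads to rescue the batch. Before repeating, try 0.5 to 2 µg/mL dox in whichever base medium did better, and check ETV2 or the reporter at 24 hours. Patchy expression at every dose means the line needs reselecting or cloning.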